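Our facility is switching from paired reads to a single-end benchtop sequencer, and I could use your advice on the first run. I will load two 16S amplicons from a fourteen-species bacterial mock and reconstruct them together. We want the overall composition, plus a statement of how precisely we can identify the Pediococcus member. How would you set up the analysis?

Reconstruct each amplicon separately as well as jointly, keeping reads, references and filters the same. In a two-region mock analyzed with SMURF, combining improves average resolution, yet a substantial minority of species resolve better from their better region alone. Do not assume a different sequencer removes that risk.

For each run, calculate Pediococcus ambiguity as exp(Shannon entropy) over all its candidate sequences. If a single region scores below the joint run, keep both lists until Sanger sequencing settles the identity. Take composition from the joint run, and put all three ambiguities in your Pediococcus statement.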